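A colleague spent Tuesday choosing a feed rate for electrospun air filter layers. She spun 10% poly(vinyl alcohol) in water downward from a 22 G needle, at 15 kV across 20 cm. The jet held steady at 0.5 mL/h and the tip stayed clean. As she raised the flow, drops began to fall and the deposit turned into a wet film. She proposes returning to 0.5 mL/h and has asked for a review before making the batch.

The telling detail is that her only solvent is water, which evaporates slowly and keeps this polymer dissolved as the jet concentrates.

Stopping at the first bad rate can be a mistake with ethyl cellulose in aqueous ethanol. That solution dries and clogs at a slowly fed tip, yet can pass through an unstable range and give uniform, porous microfibers at 100–150 mL/h, with the cone drawn inside the needle. High flow probably beats the drying, and losing ethanol may precipitate the water-insoluble polymer on its way down.

Neither process is available here. Her tip is already clean, and there is no volatile solvent whose departure leaves the polymer in a nonsolvent. The film means that she is delivering more water than can evaporate, and more flow would make it wetter.

She should go ahead at 0.5 mL/h. The routine checks are enough: confirm that the jet holds for a full collection, dry the mat, and look for separate fibers of suitable width by electron microscopy.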